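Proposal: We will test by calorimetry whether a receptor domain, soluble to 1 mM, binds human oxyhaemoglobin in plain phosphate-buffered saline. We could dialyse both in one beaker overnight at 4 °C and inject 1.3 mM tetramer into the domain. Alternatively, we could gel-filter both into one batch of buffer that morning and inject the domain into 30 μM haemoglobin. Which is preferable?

Review: Most readers would worry about heat from mismatched buffers, but each route puts both proteins in the same solution. What separates them is that one leaves a concentrated, reactive substance standing for hours. Chemistry carries on during such pauses, depleting the form you meant to measure. Mouse blood left on ice, for example, can lose most of its plasma arginine, probably to an enzyme that stays active.

Your reactive substance is oxyhaemoglobin, whose autoxidation products probably attack the binding surface. At millimolar concentration, a night without reductant can flatten the trace despite the cold, and you could miss even a low-micromolar interaction.

I recommend the second route. Go directly from the column to the calorimeter, inject 600–800 μM domain, and subtract a domain-into-buffer blank. Your solubility allows this, and the arrangement works without reductant. If you later need haemoglobin in the syringe, confirm that the domain does not rely on disulphides, then dialyse both proteins with fresh 1 mM β-mercaptoethanol.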